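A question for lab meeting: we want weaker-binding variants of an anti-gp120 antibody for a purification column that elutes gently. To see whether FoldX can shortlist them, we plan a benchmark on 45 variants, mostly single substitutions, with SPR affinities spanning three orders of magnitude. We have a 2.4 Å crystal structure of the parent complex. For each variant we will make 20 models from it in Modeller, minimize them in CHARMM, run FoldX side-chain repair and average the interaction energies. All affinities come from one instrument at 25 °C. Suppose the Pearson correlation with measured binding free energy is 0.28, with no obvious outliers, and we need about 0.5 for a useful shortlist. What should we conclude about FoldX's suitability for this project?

Three orders of magnitude in affinity is about 4 kcal/mol at 25 °C. FoldX errors are on the order of 1 kcal/mol, so that range should allow a useful correlation unless most variants cluster together. One instrument at one temperature makes inconsistent measurements an unlikely explanation, and you have no obvious outliers to blame. Mostly single substitutions on a 2.4 Å structure is also a reasonable task for the program.

Sample size matters somewhat. With 45 variants, a correlation of 0.28 has a 95% interval from roughly zero to 0.53. That is discouraging for the procedure you tested, although it doesn't quite exclude your target.

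The larger question is what that procedure gives FoldX to score. Its energy function is empirical, tuned around experimental structures, and normally compares mutant and parent on the same fixed backbone. Most structural errors then cancel because almost every atom stays put. Rebuilding in Modeller and minimizing in CHARMM can shift atoms throughout the interface toward another force field's preferred geometry. The resulting changes in clash and hydrogen bond terms could be as large as the effect of the substitution itself.

Side-chain repair won't restore a shifted backbone. Averaging 20 models reduces random scatter, but leaves any bias they share. Relaxation might help with a few bulky substitutions, yet for simple losses of contact, which are what you want for gentle elution, it could easily obscure the signal. That is only a risk, but this benchmark cannot distinguish it from FoldX being poor at your interface.

I would conclude that this pipeline hasn't earned a role in shortlisting, while FoldX's suitability remains open. Rerun the same 45 variants once, directly from the crystal structure, using RepairPDB on the parent, BuildModel for the substitutions and AnalyseComplex for mutant minus matched parent interaction energies. Fix the settings beforehand, and use FoldX only if that run reaches about 0.5. I am fairly confident that rejecting it now would be premature, but much less sure that the simpler run will clear your bar.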